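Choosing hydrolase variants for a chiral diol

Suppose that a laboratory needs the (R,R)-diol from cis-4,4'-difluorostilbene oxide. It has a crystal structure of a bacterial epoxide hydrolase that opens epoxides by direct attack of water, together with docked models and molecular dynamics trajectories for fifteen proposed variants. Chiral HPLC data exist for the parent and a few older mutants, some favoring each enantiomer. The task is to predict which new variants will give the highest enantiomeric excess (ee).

Both reacting carbons bear aryl rings, so the prediction should rest on transition state energies. Counting near-attack conformations in the trajectories may do no better than a coin toss. Simulated water stays at least 2.8 Å from the carbon, whereas the deciding clashes and ring alignment appear to develop near 2.4 Å. Longer runs cannot supply a geometry that the force field excludes.

1. Keep as many candidates as you can afford, discarding none on unvalidated counts. Process the parent and older mutants first.
2. Cut a cluster of 300–350 atoms from each model, including the substrate, water, catalytic residues and pocket lining. Set protonation states from the mechanism, cap severed bonds with hydrogens, and fix selected boundary atoms.
3. Optimize the reactant complex and the transition state for attack at each carbon with B3LYP-D3(BJ)/6-31G(d,p). Try alternative substrate orientations.
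4. At the same level, obtain frequencies, zero-point energies and SMD solvation with a dielectric constant of 4. Add both corrections to 6-311+G(2d,2p) single-point energies.
5. Calculate ΔΔE = E(unwanted transition state) − E(wanted transition state), and then ee ≈ tanh(ΔΔE/2RT). At 298 K, a gap of 7.3 kJ/mol corresponds to about 90% ee.
6. Require the known mutants to show their correct, opposite preferences. Treat gaps smaller than their errors as ties.
7. Inspect each transition state for side-chain clashes and for contacts below about 2.7 Å between the attacking oxygen and ring hydrogens. The dihedral between the epoxide C–C bond and the attacked carbon's ring is ideally near zero, and the attack angle is typically about 145°. No single feature explains every variant, so rank by energy.
8. Choose large positive gaps, checking the barrier above the reactant complex because a selective enzyme may be slow.

Support for this procedure is narrow and retrospective. Allow for errors of several kJ/mol, occasionally more, trust the direction above the exact ee, and confirm your choices by HPLC.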